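A faint line on a test strip reads, at a glance, as too little target. Yet when one antibody does both capture and detection, extra gold-labelled detector can itself fade the line, probably by covering the sites needed for capture.

Similarly, anchoring several enzymes on yeast fat droplets ought to help them cooperate, but can yield less product than anchoring the best alone, probably because surface is scarce. In both, an intended improvement takes up something another component needs.

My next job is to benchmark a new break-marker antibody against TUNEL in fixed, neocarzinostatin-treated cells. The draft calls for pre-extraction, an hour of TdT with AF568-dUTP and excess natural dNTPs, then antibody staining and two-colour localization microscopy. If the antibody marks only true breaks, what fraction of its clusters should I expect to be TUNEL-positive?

The spacers are my intended improvement, and TdT's capacity is the capture site or droplet surface. Natural nucleotides probably go on so much faster that some tails get no dye. I should expect a shortfall, of unknown size, that would make a good antibody look nonspecific.

The strip is fixed by using less label, but here the label is the loser. Since ordinary TUNEL conditions miss single breaks, I'll use 50 µM AF568-dUTP against 10 µM total dNTPs for 12 hours at 37 °C, dark and humidified, before antibody staining. I'll check that counts plateau above a low no-TdT background, and judge overlap against randomized cluster positions without demanding 100%.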